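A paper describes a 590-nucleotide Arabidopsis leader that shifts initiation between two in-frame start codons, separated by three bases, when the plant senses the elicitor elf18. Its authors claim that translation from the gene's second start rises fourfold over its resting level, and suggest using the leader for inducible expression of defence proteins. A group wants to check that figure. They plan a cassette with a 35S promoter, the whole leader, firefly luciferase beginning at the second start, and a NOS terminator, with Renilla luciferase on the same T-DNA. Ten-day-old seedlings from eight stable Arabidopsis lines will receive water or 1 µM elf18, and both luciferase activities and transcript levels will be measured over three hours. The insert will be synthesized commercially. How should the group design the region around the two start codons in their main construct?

The natural design keeps the leader intact and joins luciferase at the second ATG. However, the first ATG then remains in frame and produces luciferase with just two extra residues, almost certainly also active. Light would report the sum of both starts. If, for illustration, the second start's share rose from 10% to 40% with total initiation constant, a true fourfold increase would give no change in signal. Renilla, transcript measurements and eight lines control for expression and insertion effects, but cannot separate these products.

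Weakening the first start makes the signal more specific to the second, but also releases scanning ribosomes that it would have captured. Removing it altogether risks raising the resting signal and abolishing the very choice under test. It needs to keep capturing ribosomes without yielding luciferase, which a change of reading frame achieves.

A long insertion could disturb the structure or close spacing on which switching may depend, while a deletion would cut into the three bases that provide context for both starts. A single added base is the gentler change. Duplicating the first spacer base, so that ATG XYZ ATG becomes ATG XXYZ ATG, preserves the first start's upstream context and +4 base, as well as the three bases preceding the second. It also creates no intervening stop, so ribosomes using the first start pass the second out of frame.

Their early termination within the luciferase sequence could promote transcript decay, but the planned RNA measurements allow correction for abundance. There remains a smaller risk that even one base alters regulation.

The main construct should therefore retain the whole leader and both ATGs, with that one-base insertion between them and luciferase in frame only with the second. Confidence is high that this isolates output from the second start, and moderate that it preserves the exact native fold change.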